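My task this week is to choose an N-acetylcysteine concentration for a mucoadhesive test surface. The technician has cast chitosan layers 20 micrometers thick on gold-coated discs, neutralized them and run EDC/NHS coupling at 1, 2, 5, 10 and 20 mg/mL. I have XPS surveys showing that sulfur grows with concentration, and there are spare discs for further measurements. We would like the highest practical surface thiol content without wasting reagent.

The standard approach is to follow sulfur upward until it levels off, and its weakness is that total sulfur does not say what the sulfur is attached to. That becomes serious with 10–20 nm of chitosan adsorbed on gold. There, excess thiol seems to displace the polymer and occupy the metal, so thinning and gold exposure have to be ruled out before loading is considered.

My discs are gold too, but these layers are 20 micrometers thick, about a thousand times thicker. XPS samples only the outer 10 nm or so. The sulfur I see therefore comes from the top of a bulk polymer layer, and the buried metal cannot contribute. I can optimize in the normal way.

1. I will use the spares to replicate the series and add controls with buffer alone, EDC/NHS alone and thiol alone.

2. I will hold time, temperature and activator concentration constant. I will also confirm a pH near 6.5 once everything is mixed, because acid dissolves chitosan at any thickness.

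3. I will wash all discs thoroughly and dry them identically. Thick layers can retain free reagent, and the thiol-only discs will tell me whether washing was sufficient.

4. I will collect surveys and S 2p scans at several spots, separating thiol and disulfide near 164 eV from oxidized sulfur or buffer residue at 168–169 eV.

5. I will calculate surface loading as total sulfur times the 164 eV area fraction. Nitrogen and contact angle will not count as proof of coupling, because the activator alone changes both.

6. I will select the smallest concentration beyond which the gain is within the scatter. If loading is still climbing at 20 mg/mL, I can accept the increase and weigh it against reagent cost.

7. I will soak the chosen discs under the adhesion test conditions and confirm that the layer and its thiols persist.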